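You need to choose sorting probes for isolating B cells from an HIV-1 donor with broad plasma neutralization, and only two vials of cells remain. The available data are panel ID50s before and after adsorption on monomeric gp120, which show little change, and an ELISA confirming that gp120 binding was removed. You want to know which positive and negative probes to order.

The usual choice is a trimer paired with an apex mutant, but this assumes that activity surviving gp120 cannot target the N332 supersite. As many as one in two N332-dependent broad plasmas survive it. Such a donor's relevant cells could bind both probes and be gated out. The ELISA offers no protection, since it detects only antibodies that bind that gp120.

**Before thawing:** Titrate the plasma on at least four sensitive pseudoviruses, preferably of different subtypes, alongside their single and double supersite glycan knockouts. Doubles reveal dependence masked by a nearby glycan. Include mutants at apex residues 160, 166, 169 and 171. Divide parental by mutant ID50, then compare the sites by median drop and share of strains affected.

**Choosing probes:** If glycan knockouts consistently lower titers, pair a native-like trimer with its supersite knockout. Avoid relying on the monomer that failed to deplete. Order the apex pair if apex mutations explain the activity.

**Limits:** Some laboratories see little of this problem. Check agreement between depletion and mutant data in your donors, and confirm the epitope with the recovered antibodies.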